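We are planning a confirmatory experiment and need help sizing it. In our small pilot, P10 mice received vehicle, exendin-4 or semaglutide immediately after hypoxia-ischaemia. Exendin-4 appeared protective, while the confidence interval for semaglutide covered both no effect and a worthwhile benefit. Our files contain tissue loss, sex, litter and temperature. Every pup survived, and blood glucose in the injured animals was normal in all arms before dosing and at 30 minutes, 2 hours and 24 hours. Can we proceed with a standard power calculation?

Results like these commonly arise because lesion size varies widely between pups, so a small pilot can show one effect clearly and leave a similar one uncertain.

A semaglutide null needs different handling when the drug makes injured pups hypoglycaemic, since extra damage and deaths can then conceal protection. Your injured animals had normal glucose across the relevant period and all survived. There is therefore no reason to add glucose or reduce the dose, and you can proceed.

Choose the smallest reduction in tissue loss worth detecting, d, and a cautious standard deviation, s. For 80% power at a two-sided 5% level, you need about 16 × (s/d)² pups per group. Increase that for multiple comparisons and expected losses. Avoid taking d from the pilot's noisy estimate.

Randomise within litters, balance the sexes, assess tissue blind and include litter in the model. Compare the drugs directly, since significance for only one does not establish that they differ. If an adequately powered experiment still shows no benefit, investigate exposure and treatment timing.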